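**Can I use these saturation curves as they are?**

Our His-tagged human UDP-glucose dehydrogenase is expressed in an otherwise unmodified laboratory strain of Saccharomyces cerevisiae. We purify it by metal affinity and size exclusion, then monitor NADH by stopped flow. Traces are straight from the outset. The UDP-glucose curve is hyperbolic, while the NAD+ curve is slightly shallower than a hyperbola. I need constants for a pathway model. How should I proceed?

**Best answer:** Yes, they are usable. Fit UDP-glucose to Michaelis–Menten and NAD+ to the Hill equation, using rates from before 10% substrate depletion. A Hill coefficient slightly below one is normal for clean enzyme.

The preparations to distrust come from E. coli, which supplies tightly bound UDP-4-keto-xylose. Those lag, overestimate Km, and need washing with borate at pH 9.2. You used baker's yeast, which lacks the enzymes that make that inhibitor or UDP-xylose. Your immediate linear rates are consistent with its absence, so keep your purification and put the fitted constants into your model.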